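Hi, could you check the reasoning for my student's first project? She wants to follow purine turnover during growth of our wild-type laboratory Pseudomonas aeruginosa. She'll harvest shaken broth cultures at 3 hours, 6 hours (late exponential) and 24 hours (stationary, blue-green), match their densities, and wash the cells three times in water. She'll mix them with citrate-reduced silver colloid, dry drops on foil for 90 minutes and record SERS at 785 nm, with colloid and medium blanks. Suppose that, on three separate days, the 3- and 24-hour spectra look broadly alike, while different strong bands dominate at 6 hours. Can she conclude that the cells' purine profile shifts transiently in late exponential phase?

The spectrum reports whichever molecules reach the silver and scatter most strongly. For washed bacteria at 785 nm, these are usually purines released as the cells starve in water. Even a true purine difference would therefore describe release during preparation, which need not mirror the pools in growing cells.

Uneven drying and variable colloid aggregation are unlikely to single out the same time point on three days. Matched densities make cell loading a poor explanation, and the blanks should expose bands from citrate or broth. Neither blank, however, contains anything the bacteria make.

That matters because the blue-green colour indicates pyocyanin, which absorbs in the far red and gives such strong SERS at 785 nm that traces can swamp purines. Simple carryover should be worst at 24 hours, when pigment is most abundant, so the resemblance between the 3- and 24-hour spectra seems to exclude it. But washing removes the pigment already secreted while leaving the enzymes that make it, and live cells then sit in a shrinking drop for up to 90 minutes. At 3 hours, quorum sensing has probably not switched on phenazine synthesis. At 6 hours, it is typically switching on in vigorous cells. By 24 hours, synthesis may have largely subsided, however blue the broth. Fresh pyocyanin could thus dominate only the middle sample, reproducibly, with no change in purines.

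She cannot yet conclude that the purine profile shifts, because pyocyanin made after washing is a serious competing explanation. She should first compare the 6-hour bands with pyocyanin and purine standards on the same colloid, looking for phenazine features near 1350 and 1600 cm⁻¹ versus purine ring modes around 650–740 cm⁻¹. If the assignment is mixed or unclear, repeating the series with a phenazine-null mutant would show whether a purine change remains.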